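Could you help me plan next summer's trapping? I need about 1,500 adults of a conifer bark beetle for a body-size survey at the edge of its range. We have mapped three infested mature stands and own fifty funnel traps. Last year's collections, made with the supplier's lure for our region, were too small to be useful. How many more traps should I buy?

First find out which pheromone components your own population emits, from published local profiles or by collecting volatiles from feeding beetles, and build a blend to match. Leave out the best-known component if the profile points that way. Pheromones can vary geographically, so even an established regional lure may be mismatched, and correcting that can multiply the catch without another trap.

Compare the commercial lure, your blend, and a version differing only in whether it contains the classic component. Hold host terpenes constant. Use ten randomized complete blocks, with traps at least 15 m apart. Total each trap's catch by species and sex, dropping a date for the whole block if any collection is lost. Fit the Poisson mixed model count ~ lure + (1 | block), check overdispersion, and follow a likelihood ratio test with Tukey-adjusted contrasts.

Then divide 1,500 by the winner's catch per trap, or budget by the scarcer sex if you need both. Check predator bycatch too. This advice rests on limited spruce beetle evidence, so let your comparison decide the purchase.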